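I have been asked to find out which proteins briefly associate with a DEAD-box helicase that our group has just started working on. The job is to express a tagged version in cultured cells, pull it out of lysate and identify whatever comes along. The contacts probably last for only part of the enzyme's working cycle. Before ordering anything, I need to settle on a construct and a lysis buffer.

A partner appears in my eluate only if it stays attached through lysis and washing. Borrowing the motif II E→Q mutation is tempting, since it holds Vasa on Siwi. Yet without added ATP it lowers DDX43's recovery of Ago3, although that mutant clamps RNA given ATP. Swapping magnesium for EDTA helps both wild-type complexes in one silkworm cell line, and might help mine.

I'll begin with wild type, lysed in 1 mM EDTA without magnesium or ATP. Because nucleotide secures some partners and dislodges others, I'll also analyze a sample containing magnesium plus ATP or AMP-PNP.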